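Rising nitrite in a heavily diluted benzene-degrading culture looks like proof that benzene is being consumed. Yet the microbes can turn nitrate into nitrite before touching any benzene, probably by feeding on vitamins in the medium.

Similarly, fluid drunk minus urine passed looks like water retained by an athlete. Concentrated milk drinks, however, can increase the water lost in stool, which this subtraction scores as kept. Both totals overstate one process by including another.

**Exercise.**

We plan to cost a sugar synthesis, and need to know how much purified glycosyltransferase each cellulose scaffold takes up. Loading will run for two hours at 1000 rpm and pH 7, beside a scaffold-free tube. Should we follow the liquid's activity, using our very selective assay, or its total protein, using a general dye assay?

**Solution.** Missing activity is another total with more than one source, so it can exaggerate uptake. Binding corresponds to benzene use or retained water. The counterpart of other food or stool is enzyme inactivated while still dissolved. Shaking with scaffolds can cause this even when the scaffold-free tube is fully stable, so the costing might assume twice the true uptake.

Choose protein, since the enzyme is pure and inactive molecules still register. Measure it before loading (P₀) and in supernatant plus rinses (P₁), against a blank of buffer shaken with scaffold. Provided there is no precipitate, uptake is P₀ − P₁ and yield is (P₀ − P₁)/P₀. If the costing also needs effectiveness, multiply uptake by the starting specific activity, and divide the scaffold's measured activity by that product.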